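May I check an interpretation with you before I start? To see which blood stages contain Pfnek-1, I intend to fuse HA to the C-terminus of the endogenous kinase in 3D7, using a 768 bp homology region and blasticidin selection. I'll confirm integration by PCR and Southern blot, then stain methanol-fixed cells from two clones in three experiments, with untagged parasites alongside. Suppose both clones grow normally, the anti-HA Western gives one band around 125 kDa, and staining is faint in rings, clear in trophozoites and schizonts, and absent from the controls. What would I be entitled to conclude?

The first thing I would ask is whether the tagged protein faithfully reports the native one. A C-terminal fusion could alter stability, and single-crossover tagging usually replaces the native 3′ untranslated region, which could shift abundance. However, the endogenous promoter still drives the gene, HA is small, and your Western shows a single product of about the expected size. With integration confirmed and both clones growing normally, a disturbance large enough to invent the stage pattern is unlikely. The blank untagged parasites also make antibody cross-reaction or haemozoin a poor explanation for the signal.

The other question is what faint ring staining means. Rings are small and contain much less protein overall than trophozoites or schizonts, so a weaker signal need not mean a lower concentration or specific repression. That matters if you want to claim a degree of upregulation, but hardly at all for asking which stages contain the kinase. Provided the ring signal is consistently above that of untagged rings at the same exposure, it counts as detection, although it could include protein carried over from the merozoite.

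You would be entitled to conclude that Pfnek-1, detected as an apparently full-length HA fusion expressed from its own locus, is present in the asexual blood stages of 3D7: clearly in trophozoites and schizonts, and weakly in rings. You could also say that the tag causes no evident growth defect in culture. The result would not establish when the kinase is active or whether it is essential, and it would say nothing about gametocytes unless you induce and stain them too. For the asexual cycle, your plan supports that interpretation as it stands.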